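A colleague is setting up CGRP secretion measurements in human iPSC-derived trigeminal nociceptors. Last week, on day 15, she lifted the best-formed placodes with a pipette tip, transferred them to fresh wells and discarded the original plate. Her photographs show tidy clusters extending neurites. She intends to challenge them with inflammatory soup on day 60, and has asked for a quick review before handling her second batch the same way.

The discarded plate held cells that this assay needs. The flat layer around the placodes seems to maintain their peptidergic identity, so her clusters will probably become healthy nociceptors with almost no CGRP. Adding rat astrocytes would not rescue the experiment, because they bring back expression and basal secretion without the response to soup. The first batch is better used for non-peptidergic work.

For the second batch, she should gently dissociate placodes and flat cells together with Accutase around day 15. The unsorted single cells go onto Matrigel at 200,000 per cm², in medium supplemented with N2, B27 lacking vitamin A, BDNF (20 ng/mL), ascorbic acid (0.2 mM) and forskolin (2 µM). The wells will look mixed, and she should resist tidying them with untested antimitotics.

The supporting signal is unidentified and the evidence is slim, so she should check both batches on day 60. Persistent RUNX1 and RET without CGRP mark non-peptidergic neurons. Success means mostly CGRP-positive neurons and severalfold more release after 24 hours of soup than with forskolin-matched vehicle.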